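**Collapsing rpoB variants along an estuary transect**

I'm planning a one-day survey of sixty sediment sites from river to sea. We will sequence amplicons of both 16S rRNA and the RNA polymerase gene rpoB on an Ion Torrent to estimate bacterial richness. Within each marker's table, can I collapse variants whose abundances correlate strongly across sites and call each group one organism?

Let correlation choose which pairs to investigate, and let genomes decide. In human tongue time series, some 16S variants from different families fluctuate almost as one. That finding may not carry over to sediment transects or rpoB, but if it does, collapsing will understate your richness.

Find pairs that correlate in both counts and proportions, and classify them with a curated reference for that marker. BLAST each against whole genomes of the assigned taxa and their relatives, recording the best full-length match per genome.

Retain both variants when they clearly fit different taxa. For 16S, copies generally share about 99% identity, making a cross-match under about 90% plainly poor. Don't transfer those figures to rpoB, which usually occurs once per genome and so offers little reason to merge.

If a genome holds both variants, collapse them provisionally only when their read ratio stays near its copy ratio across sites, within counting and technical noise, and neither is abundant alone. Leave close pairs unresolved where no genome holds both or relatives are unsequenced, and report richness with and without collapsing them.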